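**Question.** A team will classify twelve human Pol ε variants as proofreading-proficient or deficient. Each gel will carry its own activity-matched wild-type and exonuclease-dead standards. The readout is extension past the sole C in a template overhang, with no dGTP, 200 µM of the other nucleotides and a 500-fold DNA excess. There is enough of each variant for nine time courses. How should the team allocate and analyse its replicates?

**Model answer.** Variation between gels is the obvious concern, but standards on every gel take care of it.

More important is that every replicate would pose the same challenge to the safeguard under test. Repetition reduces noise, but if the safeguard does little against that challenge, it merely measures the absence of a difference more precisely.

All nine runs would ask the exonuclease to prevent bypass of C. Yet wild-type Pol ε can get past that base about as often as the dead standard, mostly by incorporating A, which perhaps goes unedited. The two ends of the scale would then coincide, and variants with no proofreading could look just like proficient ones in every replicate. The evidence from different laboratories is mixed, so the team should first run its standards alone on templates for all four bases.

Provided that the standards separate there, the nine runs should go to three replicates each on single-A, single-G and single-T templates, omitting the complementary nucleotide. The 200 µM dNTPs and large DNA excess should stay. Each run is sampled at one, two, three and four minutes at 37 °C, and scored as 100 × full-length / (full-length + stalled), ignoring unextended primer. A climbing percentage suggests rebinding and calls for less enzyme or time. If it is constant, the four points are averaged to give one replicate.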